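When does a blank result mean that nothing is working? In sparse labelling of mouse neurons, a dilute driver vector switches on a fluorescent one. A dilution that suits the hippocampus can leave infected cerebellar Purkinje cells dark, probably because they need more driver to trip the switch.

Similarly, the yeast complex CORVET links membranes, yet looks inert on vesicles made for its less demanding relative, HOPS. It needs much more of one signalling lipid. In both cases, conditions set for an easy responder hide a real capacity.

**Worked case.**

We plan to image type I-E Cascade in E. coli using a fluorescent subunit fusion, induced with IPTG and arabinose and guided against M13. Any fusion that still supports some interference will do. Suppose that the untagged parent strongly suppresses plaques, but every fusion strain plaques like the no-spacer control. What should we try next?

Here too, the test owes its reputation to the best performer, and anything below its threshold will read as zero. The parent corresponds to HOPS or the hippocampus, and a hampered fusion to CORVET or the Purkinje cell. Redesigning now could discard a usable tag.

Plaque assays can miss weakened interference entirely, probably because successive infections swamp it. Adding phage would not lower that hurdle, so change the assay. Limited evidence favours transformation, despite the parent's smaller effect there.

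Induce the fusions, parent and no-spacer strain before making them competent. Electroporate three independent batches with 10 ng each of empty, target and seed-mismatched escape plasmids. Keep any fusion that reproducibly lowers target transformation beyond the no-spacer baseline while accepting the escape plasmid normally.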